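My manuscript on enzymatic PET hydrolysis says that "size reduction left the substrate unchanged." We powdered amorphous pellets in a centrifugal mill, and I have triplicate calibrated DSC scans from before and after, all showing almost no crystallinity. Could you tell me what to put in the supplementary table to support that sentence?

Tabulate mobile and rigid amorphous content alongside crystallinity. Your mill could have converted mobile polymer to the more enzyme-resistant rigid form without creating crystals. From each first heating, take ΔCp, the heat-capacity gap between baselines extended to the glass-transition midpoint. Only mobile chains contribute, so their share is ΔCp/(0.405 J/(g·K)). Whatever is neither mobile nor crystalline is rigid. If all three shares match the pellets within uncertainty, write that bulk phase composition was unchanged. If mobile content fell and rigid content rose, drop the claim and mill fresh pellets pre-frozen in liquid nitrogen.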